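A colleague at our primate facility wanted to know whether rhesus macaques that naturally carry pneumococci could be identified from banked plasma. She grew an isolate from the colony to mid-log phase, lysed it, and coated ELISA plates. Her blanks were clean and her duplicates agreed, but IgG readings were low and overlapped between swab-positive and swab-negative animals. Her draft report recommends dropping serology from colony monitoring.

The recommendation is premature because she tested only broth-grown antigen. During carriage, pneumococci form aggregates and biofilms with a different protein composition. A technically clean assay on broth lysate can miss part of the response and blur the distinction between groups.

She should first check her isolate with crystal violet and include a strong biofilm former if it stains poorly. She should then grow an undisturbed dish culture for 24 hours, wash it gently twice, and collect the adherent cells. These and fresh mid-log cells need identical lysis, protein matching by BCA, and coating at 2 µg/mL.

Every plasma sample should be titrated on both preparations, alongside naive plasma if available. Swab-negative animals may be former carriers, which could also explain the overlap. The report should show both readouts and each animal's background-corrected biofilm-to-broth ratio wherever the broth signal is clearly above background.

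The limited evidence concerns mice and people, so this retest must establish whether macaques behave similarly. She can then decide about monitoring.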